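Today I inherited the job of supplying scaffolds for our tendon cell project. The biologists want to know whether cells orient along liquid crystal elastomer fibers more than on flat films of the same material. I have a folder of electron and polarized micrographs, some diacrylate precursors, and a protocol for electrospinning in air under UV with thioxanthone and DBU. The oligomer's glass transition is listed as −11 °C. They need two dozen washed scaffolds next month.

Their comparison only means something if distinct, oriented fibers survive washing. If mine fuse, they will be comparing two nearly flat surfaces.

My instinct is to keep the drum cool. But what would actually solidify the fibers? They cannot vitrify at room temperature, so everything depends on how soon they crosslink. Warmth should help radicals propagate, let chain ends meet and weaken oxygen inhibition, and that can outweigh faster flow. I will therefore start with the drum surface near 50 °C, under an infrared lamp, once I have confirmed that the uncured oligomer clears above that.

I will hold the chamber around 26 °C, run the surface at 8 m/s and deliver 0.4 W/cm² at 365 nm. The solution needs plenty of initiator, meaning 8–16% thioxanthone and 12–20% DBU against oligomer mass, with the oligomer at about 0.3 g/mL in chloroform.

If it spins badly, I must resist making longer linear chains, which would cost me reactive ends. I will branch short precursors with tetrathiol, keeping R = 2 × (tetrathiol moles)/(diacrylate oligomer moles) under 0.5. The shortest will need the most branching and the highest concentration.

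I also need a few precursor lengths to cover different crosslink densities. The formula is (4 − 3R)/(2Mn + RM), using Mn for precursor molar mass and M for tetrathiol molar mass. I will bracket 1 mmol/g, expecting poor alignment far below it and little movement far above.

How sure am I about heating? The mechanism is inferred and the support is slim, so I will spin heated and unheated pairs first. I will wash them in dichloromethane and use both microscopes, since shape and mesogen order can fail independently. Fused or dim fibers will send me back to cure speed. X-ray scattering and unloaded thermal cycling will confirm my choice. Then I can make the batch, extract and dry it thoroughly, and have it checked for cytotoxicity.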